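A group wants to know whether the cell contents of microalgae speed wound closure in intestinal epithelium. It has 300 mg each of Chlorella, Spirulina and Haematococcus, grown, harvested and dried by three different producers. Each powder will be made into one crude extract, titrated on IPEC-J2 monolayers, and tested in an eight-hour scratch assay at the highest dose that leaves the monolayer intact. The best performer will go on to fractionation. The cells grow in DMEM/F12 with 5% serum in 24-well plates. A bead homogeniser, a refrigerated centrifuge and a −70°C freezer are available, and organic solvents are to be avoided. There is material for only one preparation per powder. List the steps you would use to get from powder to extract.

There is 300 mg of each powder and one attempt, and the extract must go onto living cells without solvent. Cold bead milling in PBS suits that. It will leave most astaxanthin behind, so the ranking will apply to water-extractable material.

The walls differ, with Spirulina breaking easily and Chlorella and Haematococcus cysts resisting, but repeated milling with zirconia beads should cope. Heating is manageable with rests on ice. Serum is the same in every well, and eight hours leaves little time for proliferation to imitate migration.

Milling directly would treat everything in the jar as cell contents, which is reasonable for a washed laboratory culture. These powders come from three producers, and each may carry different dried medium, processing aids and bacterial products. Those could affect closure or set the tolerated dose, and titration would not reveal their origin. The group could end up fractionating a producer's residue.

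That argues for rinsing before breakage. However, dried cells leak, especially Spirulina, so the rinse must be brief and must be saved.

I would suspend each powder in 6 mL of ice-cold sterile PBS, spin immediately at 5,000 g for five minutes at 4°C, and filter and freeze the rinse. I would resuspend the pellet to 3 mL in PBS and mill with 0.5 mm zirconia beads for eight 30-second bursts, cooling between them. The first check is microscopy, with milling continued until most cells are broken. I would then spin at 15,000 g for 15 minutes at 4°C, pass the supernatant through a low-binding 0.22 µm filter, and store single-use aliquots at −70°C, expressing doses as starting powder equivalents against matched PBS. The second check is to run each saved rinse beside its extract in the scratch assay, to see whether activity was washed away. I am fairly confident this gives usable extracts, though less sure how much Spirulina will lose to the rinse.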